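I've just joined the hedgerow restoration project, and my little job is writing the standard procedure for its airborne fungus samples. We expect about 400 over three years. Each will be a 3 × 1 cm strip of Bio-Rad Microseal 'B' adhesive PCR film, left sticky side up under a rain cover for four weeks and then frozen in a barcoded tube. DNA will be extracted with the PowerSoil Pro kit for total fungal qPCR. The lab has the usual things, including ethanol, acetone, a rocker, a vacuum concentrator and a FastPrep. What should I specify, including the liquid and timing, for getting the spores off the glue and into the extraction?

The weak point is the assumption that the spores must leave the glue before extraction. Only their DNA needs to, and a low qPCR value could reflect clean air, spores lost in transfer, failed lysis or inhibition. The procedure should leave as little room as possible for the last three.

A separate wash invites transfer loss. Aqueous detergent or ethanol may release only some particles, with recovery depending on spore type and weathering. Acetone may swell or mobilize the adhesive, but evaporating it would concentrate that material around the spores and carry it into the extraction. Owning a rocker and a vacuum concentrator is no reason to add those steps to 400 samples.

Failed lysis on the film is the more serious objection to direct extraction. However, airborne spores land on the adhesive surface, where buffer and beads can reach them, and a 3 × 1 cm strip fits lengthwise against the wall of a 2 mL bead tube. Some beads will stick, but the kit supplies far more than will coat that area. The avoidable failure is folding the sticky face onto itself and sealing the catch inside.

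Inhibition is less worrying, since aqueous lysis should leave most adhesive on its backing and the kit removes common environmental inhibitors. Fungal DNA introduced during handling does matter, because a total fungal assay cannot distinguish it from a sparse catch.

Specify direct extraction, without a wash or soak. Place the strip lengthwise in the PowerBead Pro tube, unfolded, glue facing inward. Add 800 µL CD1 and FastPrep twice for 30 seconds at 6 m/s, resting five minutes between runs. Centrifuge at 15,000 × g for one minute and process the supernatant as the kit directs. Include an unexposed strip per batch. I am fairly confident this will support comparisons between samples, although recovery may be incomplete.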